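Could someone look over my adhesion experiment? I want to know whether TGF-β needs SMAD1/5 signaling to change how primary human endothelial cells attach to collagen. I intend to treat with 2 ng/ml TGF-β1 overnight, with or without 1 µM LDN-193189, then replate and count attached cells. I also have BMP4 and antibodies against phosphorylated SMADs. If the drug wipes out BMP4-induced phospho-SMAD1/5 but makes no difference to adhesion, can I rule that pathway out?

No, because you would have verified the inhibitor against a different ligand. In the mammary lines MDA-MB-231 and NMuMG, 1 µM LDN-193189 blocks BMP4-induced SMAD1/5 phosphorylation while leaving some of the TGF-β-induced signal. If your cells do likewise, what remains could be enough to alter adhesion.

In those lines, the fix is to pair LDN-193189 with a low dose of the TGFBR1 inhibitor SB-431542. How well the findings extend to primary endothelial cells isn't established, so begin with a short pilot.

1. Give cells 1 µM LDN-193189 with and without your TGF-β1, and include a vehicle pair to show the uninhibited response.

2. Harvest at the phospho-SMAD1/5 peak, typically around an hour. Don't use the overnight samples for this, since a signal that has faded by itself tells you nothing about the drug.

3. Compare the two LDN-193189 lanes. If the phospho-SMAD1/5 band is stronger with TGF-β, the drug alone leaves a residual response in your cells.

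4. In the same pilot, try 1 µM LDN-193189 plus 0.125 or 0.25 µM SB-431542, each with and without ligand. These are the working doses for NMuMG and MDA-MB-231, respectively, at 2 ng/ml TGF-β1. There they remove detectable induction of phospho-SMAD1/5 and largely spare phospho-SMAD2. For you they are starting points.

5. Probe for phospho-SMAD2 as well, and choose a condition that retains it while removing SMAD1/5 induction. Stay low with SB-431542. At 10 µM it abolishes both arms, so a lost adhesion response wouldn't tell you which one mattered.

6. Run the adhesion assay with that condition and with vehicle, each with and without TGF-β.

If the adhesion change survives a verified selective block, you have good evidence that it doesn't need induced SMAD1/5 phosphorylation. If it disappears while phospho-SMAD2 is preserved, that supports a role for the SMAD1/5 arm. Run the pilot first, and take the combination that passes it into your adhesion plates.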